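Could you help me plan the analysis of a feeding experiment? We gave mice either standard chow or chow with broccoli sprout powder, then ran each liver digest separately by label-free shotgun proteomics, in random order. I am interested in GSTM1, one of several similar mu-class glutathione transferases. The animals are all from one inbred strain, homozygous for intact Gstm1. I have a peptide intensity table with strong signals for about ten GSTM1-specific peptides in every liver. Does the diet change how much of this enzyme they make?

You can answer that with a standard label-free comparison. Families like this need extra care when some samples may lack the gene, because such samples can still yield a few weak, supposedly unique peptides and be scored positive. Your mice all carry the intact gene, and their strong signals agree with that. You have no negatives to separate from positives, so there is no need to build a coverage cutoff.

Keep the peptides that match only GSTM1, as you would for any protein, since shared peptides would blend in changes in its relatives. Check the runs for loading and quality, normalize across the whole data set, and summarize the GSTM1 peptides into one log2 abundance per mouse. Compare the diets with a linear model, accounting for cage if the animals were housed together. Report the fold change with its confidence interval, and check that the individual peptides move in the same direction. Keep mice with lower values in the analysis, provided their runs pass quality control, and read those values as lower abundance.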